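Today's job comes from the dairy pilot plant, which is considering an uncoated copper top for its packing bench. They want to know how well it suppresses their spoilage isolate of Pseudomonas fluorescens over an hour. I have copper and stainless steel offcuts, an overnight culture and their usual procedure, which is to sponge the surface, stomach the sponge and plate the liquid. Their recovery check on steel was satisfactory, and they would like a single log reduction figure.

Their recovery check tells me little about copper. Cells injured by the metal seem able to recover when lifted straight onto gel, yet die when rubbed off and stomached. Contact sampling can therefore give 100 to 1,000 times more colonies than swabs or sponges on copper, while nearly matching them on steel. A sponge alone could make the bench look almost sterile when recoverable cells remain.

1. I will inoculate equal areas of both metals, giving each replicate its own piece. A pilot run will identify loads that give countable films.
2. After an hour, I will sponge half the pieces and press hydrated Petrifilm onto the others, keeping medium and incubation alike.
3. I will plate all the sponge liquid, or enlarge the area for both methods. Blanks will be recorded as below detection, and gaps that depend on them as lower bounds.
4. For each metal, I will calculate G = mean log10(contact count) − mean log10(sponge count). G on steel represents ordinary collection differences, so G(copper) − G(steel) estimates the part specific to copper.
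5. Within each method, I will calculate the reduction as mean log10(steel count) − mean log10(copper count). I will never pool the methods.
6. To check for a medium effect, I will split the liquid from an extra sponge between film and agar. If G is large on steel, I will look for a collection fault.

The plant will get two labelled figures. The sponge result is closer to a standard efficacy test, while the contact result captures more recoverable cells and will probably be less flattering.

Revival is an inference, and the evidence covers only a few strains and copper products. This isolate may behave differently, so I will rely on the gap I measure. Neither figure establishes how much would transfer to a packer's hands.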